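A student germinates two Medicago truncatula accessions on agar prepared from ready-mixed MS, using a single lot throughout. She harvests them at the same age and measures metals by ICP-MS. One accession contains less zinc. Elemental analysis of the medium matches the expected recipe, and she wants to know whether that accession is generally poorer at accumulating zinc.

1. What could her checks miss?

Elemental analysis cannot reveal citrate, which standard MS lacks but premixes can contain (50 µM in one product). It can lower seedling iron and alter zinc unequally between genotypes, even within one lot.

2. What should she do?

She should prepare MS from individual salts, then grow both accessions with 0, 50 and 100 µM citrate at equal pH.

3. How does she interpret the outcome?

A zinc ratio between accessions that changes with citrate indicates a conditional difference. She must test that interaction herself, because the sparse evidence concerns Arabidopsis.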